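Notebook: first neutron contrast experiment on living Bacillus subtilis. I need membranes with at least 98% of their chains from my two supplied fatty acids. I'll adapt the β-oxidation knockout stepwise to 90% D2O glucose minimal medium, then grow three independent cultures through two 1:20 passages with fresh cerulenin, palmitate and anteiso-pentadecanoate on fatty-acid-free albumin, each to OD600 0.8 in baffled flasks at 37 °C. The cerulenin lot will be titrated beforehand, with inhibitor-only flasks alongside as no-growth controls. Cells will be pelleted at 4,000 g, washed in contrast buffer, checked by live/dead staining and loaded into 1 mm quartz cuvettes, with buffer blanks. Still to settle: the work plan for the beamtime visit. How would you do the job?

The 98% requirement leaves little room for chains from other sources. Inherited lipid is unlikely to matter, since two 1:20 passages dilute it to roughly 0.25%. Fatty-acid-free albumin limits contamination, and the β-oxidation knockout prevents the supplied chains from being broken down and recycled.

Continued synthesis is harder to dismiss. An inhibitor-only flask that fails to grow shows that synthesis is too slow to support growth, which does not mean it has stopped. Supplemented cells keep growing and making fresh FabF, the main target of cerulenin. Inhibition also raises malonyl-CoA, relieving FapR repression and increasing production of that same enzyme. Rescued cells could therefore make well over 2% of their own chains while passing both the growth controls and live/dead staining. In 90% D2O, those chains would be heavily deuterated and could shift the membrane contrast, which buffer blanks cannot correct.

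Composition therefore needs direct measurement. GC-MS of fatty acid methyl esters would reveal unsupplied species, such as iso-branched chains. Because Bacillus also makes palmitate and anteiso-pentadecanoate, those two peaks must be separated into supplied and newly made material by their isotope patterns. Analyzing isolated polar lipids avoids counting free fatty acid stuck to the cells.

A measurement helps only if the schedule leaves time to act on it, and the untested assumption is that replacement is finished after about nine doublings. Dilution gives the fastest possible course, but no calculation gives the actual one. That has been measured for cerulenin-blocked B. subtilis in heavy water, where clearing native chains and adapting the cells takes roughly five to eight 1:20 passages. The range rests on limited evidence and may shift with strain or medium, and continued synthesis has not been shown to be the cause. Still, stopping at two risks missing 98%, and a shortfall at that point may simply mean that the cultures need longer.

Allow for eight passages, each grown to OD600 0.8 with fresh cerulenin and an inhibitor-only control, and let GC-MS at every passage set the endpoint. Run this series weeks ahead, continuing until native chains are below 2% in all three cultures. Then start the beamtime cultures early enough to complete at least that many passages. Wash, stain and measure against blanks as planned, and quote the composition measured on each harvest rather than the dilution figure.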